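**Measuring attached growth**

Just 0.01% Tween-80 can turn an apparently inactive insecticide solution into one that kills citrus psyllids. The compound is fully dissolved either way, and the surfactant probably helps it spread over and enter the waxy insect.

Fungal walls pose a related difficulty in magnetic resonance. A dissolved radical meant to amplify their signals can do nothing until the fungus is ground in it, probably because the dense wall keeps it at a distance. In each case, plenty of reagent outside can coexist with little response inside.

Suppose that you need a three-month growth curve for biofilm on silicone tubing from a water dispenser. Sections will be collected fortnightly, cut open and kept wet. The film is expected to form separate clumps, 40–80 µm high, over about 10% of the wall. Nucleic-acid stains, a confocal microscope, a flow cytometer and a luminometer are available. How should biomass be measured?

Imaging would require stain to cross packed cells and matrix, much as those agents must cross wax or wall. The largest clumps would lose the most signal, flattening the curve. Surfactant or grinding could alter the structure being imaged, so reserve disruption for a separate piece.

Equally sparse films on drinking-water PVC can have clusters with dark cores, probably from poor dye access, and show constant biovolume while cells increase four- to tenfold. Suspect this on silicone, and check as follows.

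1. On the oldest film, increase staining time or concentration until interiors stop brightening. Do not assume that this ensures complete staining.
2. Halve every sample. Image one half, inspecting XZ and YZ sections through the largest clumps.
3. Sonicate the other for about three minutes in filtered, dechlorinated water, then scrape, rinse and pool.
4. Count cells by flow cytometry. Obtain intracellular ATP by subtracting ATP in a 0.1 µm filtrate from the total.
5. If clumps are hollow, label biovolume a lower bound and plot growth from counts and ATP.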